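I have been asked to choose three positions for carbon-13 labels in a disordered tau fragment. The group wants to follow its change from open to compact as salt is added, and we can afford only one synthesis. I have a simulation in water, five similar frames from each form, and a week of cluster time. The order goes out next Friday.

Most people would first run DFT on the frames with their nearest waters attached, then label wherever the shifts differ most. But each frame holds an accidental water arrangement, and five cannot average that away. The scatter could bury most useful sites and leave me buying labels for chance differences.

I will therefore relax each frame with PM7 in its frozen shell, delete the waters, and calculate shifts in continuum alone. Constant errors will cancel between forms. Before the DFT, I will run UCBShift-X and SPARTA+, which are cheap and may separate the forms at least as well.

Every carbon gets a score, whatever its type: the absolute difference between state means divided by √[(s_open² + s_compact²)/2], where s is the standard deviation within a form. I will order three sites scoring above 3.29, preferably by several methods.

Labs have had mixed results with this solvent choice. Before spending the money, I should recalculate a few candidate residues with waters retained and check that their scatter really grows.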